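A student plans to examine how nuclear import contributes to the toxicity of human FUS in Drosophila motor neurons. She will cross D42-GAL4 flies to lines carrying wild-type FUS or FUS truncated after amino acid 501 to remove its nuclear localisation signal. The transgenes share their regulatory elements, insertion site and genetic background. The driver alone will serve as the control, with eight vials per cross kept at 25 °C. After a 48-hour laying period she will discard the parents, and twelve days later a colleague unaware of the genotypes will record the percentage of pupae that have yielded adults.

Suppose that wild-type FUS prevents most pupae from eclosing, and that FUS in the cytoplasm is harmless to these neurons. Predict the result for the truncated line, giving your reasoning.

The obvious prediction is that truncation restores eclosion. Ending FUS at residue 501 removes the C-terminal signal recognised by transportin, shifting much of the protein into the cytoplasm, where we are told it is harmless.

This could fail if enough truncated FUS still reached the nucleus to be toxic. Some will enter, because a protein of roughly 50 kDa can diffuse slowly through nuclear pores and its RGG regions bind import receptors weakly. However, these routes are much less effective than the intact signal, so the nuclear dose should fall substantially. They might leave some toxicity, but are unlikely to reproduce the wild-type effect. The shared insertion site and regulatory elements should give comparable transcription, and the offspring will be 12 to 14 days old at scoring, comfortably beyond the roughly ten days needed to eclose.

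The obvious prediction therefore holds. Most pupae from the truncated line should yield adults, at a rate far above the wild-type FUS line and probably approaching the driver-only control.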